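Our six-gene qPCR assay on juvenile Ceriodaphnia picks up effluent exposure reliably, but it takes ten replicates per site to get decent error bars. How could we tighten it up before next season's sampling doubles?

My best bet is variation among the animals, since juvenile Ceriodaphnia moult about daily and expression shifts with both moult stage and feeding. Collect neonates within a 4 to 6 hour window, from third or later broods, and spread each mother's offspring across treatments. Pool 20 to 30 per beaker, and fix the food ration, time since feeding and harvest time.

Even closely timed Daphnia can differ in moult phase late in an instar, so try harvesting earlier in one. To check whether this applies to Ceriodaphnia, run the premoult markers chitin synthase 1 (kkv) and neverland1 (nvd1) on leftover cDNA. If they track your scatter and overlap between treatments, add their combined score as a covariate. Compare results with and without it, since adjustment also removes any signal from effluent delaying the moult.

Next likeliest is uneven recovery from tiny samples. Remove the water, freeze or lyse immediately, homogenise with beads and use a low-input column kit. Then check normalisation, using the geometric mean of two or three reference genes shown to be stable in effluent.

To see where the effort belongs, run one nested trial with six beakers, splitting each homogenate into two extractions, each with duplicate reverse transcriptions and duplicate wells. If beakers dominate the variance, improve staging and pooling. If the splits disagree, fix that step. Wells should agree within about 0.2 to 0.3 cycles.

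Your existing data may offer a free gain, too. Try averaging the six standardised log expression values, signed by direction of response, into one exposure score, and test it on sites you didn't use to build it. A 30% reduction in standard deviation gives five replicates about the standard error of ten. If you fall short, screen every site with five and freeze the other five for borderline results.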